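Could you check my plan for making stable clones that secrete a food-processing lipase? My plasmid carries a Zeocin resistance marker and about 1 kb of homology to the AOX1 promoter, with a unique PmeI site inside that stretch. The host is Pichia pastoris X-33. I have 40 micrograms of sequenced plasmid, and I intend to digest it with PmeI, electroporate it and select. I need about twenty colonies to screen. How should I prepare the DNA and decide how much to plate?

Go ahead with the PmeI digest. Cutting a donor beforehand can cost colonies and targeted clones in electroporated human fibrosarcoma cells with an uncut chromosome, possibly because linear DNA is degraded during delivery. There, it is better to deliver a circle and cleave it inside the cell. Your host, however, is Pichia. In this yeast, opening a plasmid within its homology is the established way to promote integration, and circular plasmid transforms poorly.

1. Digest 10 micrograms of plasmid with PmeI. Run a little beside uncut plasmid on a gel to confirm that digestion is complete.

2. Purify the DNA into about 10 microliters of water, since leftover salt causes arcing.

3. Wash log-phase cells in ice-cold water and then in cold 1 M sorbitol, and resuspend them as a dense slurry in sorbitol.

4. Mix 80 microliters of cells with 5 to 10 micrograms of DNA in a chilled 0.2 cm cuvette, and pulse with your instrument's Pichia setting. Treat a sample without DNA identically.

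5. Immediately add 1 mL of cold 1 M sorbitol, and let the cells recover at 30 °C for one to two hours.

6. Spread 10, 50 and 200 microliters on YPDS plates containing 100 micrograms of Zeocin per mL. Incubate them at 30 °C for at least three days. The control should stay blank.

7. Count a plate with well-separated colonies. If you need another round, divide the number of colonies you want by the colonies obtained per microliter to find the volume to spread.

8. Restreak twenty colonies under selection, and check both integration junctions by PCR, pairing a plasmid-specific primer with a genomic primer outside the homology.

Finally, compare lipase secretion among several verified clones, because copy number and expression can vary.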